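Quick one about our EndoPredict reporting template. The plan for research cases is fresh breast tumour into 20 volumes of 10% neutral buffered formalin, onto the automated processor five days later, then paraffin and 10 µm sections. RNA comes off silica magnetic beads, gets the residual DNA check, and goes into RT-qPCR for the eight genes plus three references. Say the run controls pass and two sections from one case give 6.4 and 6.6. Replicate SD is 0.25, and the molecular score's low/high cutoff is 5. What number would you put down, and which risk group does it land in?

The one part of your workflow I'd pause over is the five days in formalin. That is longer than routine overnight fixation, and the extra crosslinking can reduce amplifiable RNA. If it affected the eight target genes differently from the references, it could shift the score. Your two sections would share that bias, so their agreement alone doesn't exclude it.

However, the assay uses short amplicons designed for fixed tissue, and normalising to three reference genes cancels the loss that transcripts have in common. Your formalin is buffered and in ample volume, which limits acid damage. The likely consequence is somewhat later Ct values with little change in their differences. To alter the risk group, fixation would have to inflate the score by about 1.5 units, whereas I'd roughly expect a few tenths at most. Provided the sample's reference genes are within the assay's acceptance range, I see no reason to discount the result.

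Measurement scatter doesn't threaten the classification either. The 0.2 difference between sections is unremarkable with a replicate SD of 0.25. Their mean is 6.5, with a standard error of about 0.18 and an approximate 95% interval of 6.15 to 6.85 for analytical variation. That mean sits six single-measurement SDs above the cutoff, and each section is comfortably above it on its own.

I'd put down an EP molecular score of 6.5, high risk, noting that it is the mean of two sections scoring 6.4 and 6.6 against a cutoff of 5. Record the five-day fixation with the specimen details. Label the field as the molecular EP score, since EPclin also incorporates tumour size and nodal status and has its own cutoff.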